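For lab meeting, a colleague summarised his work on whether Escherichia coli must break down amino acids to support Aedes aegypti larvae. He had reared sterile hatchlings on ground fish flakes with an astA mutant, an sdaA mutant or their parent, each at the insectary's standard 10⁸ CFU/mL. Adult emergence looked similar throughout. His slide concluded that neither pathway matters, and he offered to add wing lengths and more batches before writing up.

His results show that these strains work at the standard dose, but they do not show that the pathways are irrelevant. So many cultured cells may hand larvae the nutrients that bacteria would otherwise produce from the flakes. Wing lengths and further batches would be collected with the same help present. This concealment is known for fatty acid degradation, and is plausible but untested for amino acids.

His next run should put all three strains at 10³ CFU/mL alongside 10⁸, so that the sparse cultures have to grow from the diet. He should wash cells, plate the inocula, match food, include sterile controls and verify that the parent still works, titrating upwards otherwise. Five independent batches of singly housed larvae, followed for 14 days, are a reasonable start.

He must also count bacteria in the water and fourth instars. If a binomial mixed model with corrected within-dose comparisons shows fewer adults despite parental counts, he has a metabolic candidate to complement. If counts fall too, poor establishment could explain it. His original conclusion needs a low-dose interval that rules out an important loss.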